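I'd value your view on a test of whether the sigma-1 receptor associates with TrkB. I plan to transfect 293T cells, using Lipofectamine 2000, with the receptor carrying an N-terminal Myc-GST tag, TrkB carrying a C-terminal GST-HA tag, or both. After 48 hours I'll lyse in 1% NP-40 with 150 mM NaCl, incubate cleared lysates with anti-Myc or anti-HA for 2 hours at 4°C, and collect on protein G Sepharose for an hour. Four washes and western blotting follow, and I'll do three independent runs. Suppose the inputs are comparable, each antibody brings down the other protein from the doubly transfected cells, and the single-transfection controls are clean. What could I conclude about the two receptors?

Let's imagine that the blots look perfect but the two receptors don't actually bind each other. What could have held them together? If we draw the constructs, we find GST on both, and GST forms a stable dimer. One subunit on sigma-1 can pair with one on TrkB, joining Myc to HA without any contact between the receptors.

Would our controls see that? The single transfections show that each antibody doesn't bring down the wrong protein on its own, but a mixed GST dimer can only form when both constructs are present. It would also precipitate in both directions and repeat in every run.

How likely is it here? The sigma-1 N-terminus and the TrkB C-terminus are both expected to face the cytosol, and both proteins are made at the endoplasmic reticulum, so the tags can meet as they fold. GST dimers readily survive 1% NP-40 and 150 mM salt. Some tags will pair with their own kind, but a few percent in mixed dimers could give us a convincing band. The tags alone could therefore easily produce the whole result.

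We should also ask whether overexpression in 293T cells encourages an association that neurons never see. It can, but that mainly limits how far we could extend a valid result. The GST problem undermines the result even within these cells.

So we could conclude only that the two fusion proteins co-precipitate, which we would expect whether or not sigma-1 associates with TrkB. We should remake them with just Myc and HA, or at least remove GST from one partner, and repeat with an unrelated membrane protein as a negative control. Pairing an unrelated GST-tagged membrane protein with either current construct would test the artefact directly. If the association survives without GST, we can then look for it between the endogenous proteins in neurons.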